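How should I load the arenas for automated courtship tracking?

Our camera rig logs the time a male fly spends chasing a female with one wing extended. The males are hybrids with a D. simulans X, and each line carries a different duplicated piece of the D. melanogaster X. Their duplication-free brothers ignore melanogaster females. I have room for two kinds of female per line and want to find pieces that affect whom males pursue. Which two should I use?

The usual choice is the two pure species, but one piece can shift preference while leaving melanogaster females unacceptable, and no camera can measure chasing that never starts. Load half the arenas with F1 hybrid females, which carry the melanogaster pheromone but are less strongly rejected, and half with simulans females.

Within each line, subtract chasing time with simulans females from chasing time with F1 females. Look for positive differences that stand out from the other lines. The brothers make a misleading baseline, because duplication carriers can court much less overall.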